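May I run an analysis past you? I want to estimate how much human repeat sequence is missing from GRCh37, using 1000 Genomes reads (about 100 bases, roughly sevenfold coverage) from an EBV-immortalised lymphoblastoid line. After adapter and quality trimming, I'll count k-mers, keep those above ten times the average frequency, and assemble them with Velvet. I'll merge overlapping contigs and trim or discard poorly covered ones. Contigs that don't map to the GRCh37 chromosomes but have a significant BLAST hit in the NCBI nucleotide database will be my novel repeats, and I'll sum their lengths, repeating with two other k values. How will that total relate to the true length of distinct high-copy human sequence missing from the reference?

Your subtraction assumes that the reads and GRCh37 differ only in the human sequence the reference lacks. But your cells also carry EBV, a genome of about 172 kb, commonly present as tens of episomes per cell and sometimes many more.

At sevenfold coverage, each episome per diploid cell contributes roughly 3.5-fold coverage, so a tenfold threshold corresponds to about 20 episomes per cell. It may be fewer if error k-mers pull down your average. Many lymphoblastoid lines exceed this, and EBV's internal repeats pass at lower loads. The viral contigs will assemble well, have excellent coverage, fail to map to the human chromosomes and give highly significant BLAST hits. Your BLAST step accepts a hit to any organism, so it admits them. Changing k won't cancel the error, because all three runs will recover the same virus.

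The contribution could approach 170 kb. That is large for this measurement, since you count each distinct repeat only once: megabases of satellite can collapse to a few kilobases of consensus, and anything resembling a copy already in GRCh37 drops out. Your real human yield could plausibly be only tens of kilobases, as a rough estimate. There is also an opposing error, because divergent or lower-copy families miss the threshold and short reads assemble tandem arrays poorly, but there is no reason for those losses to balance the virus.

I expect the total to be inflated, quite possibly dominated, by EBV, so it will probably overstate the missing human sequence and cannot be treated as a lower bound. Remove reads matching EBV, phiX and other contaminants before counting, check the taxonomy of the BLAST hits, and confirm the survivors at multiple copies in a long-read human assembly such as T2T-CHM13. The deduplicated length that remains is a defensible, conservative estimate.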